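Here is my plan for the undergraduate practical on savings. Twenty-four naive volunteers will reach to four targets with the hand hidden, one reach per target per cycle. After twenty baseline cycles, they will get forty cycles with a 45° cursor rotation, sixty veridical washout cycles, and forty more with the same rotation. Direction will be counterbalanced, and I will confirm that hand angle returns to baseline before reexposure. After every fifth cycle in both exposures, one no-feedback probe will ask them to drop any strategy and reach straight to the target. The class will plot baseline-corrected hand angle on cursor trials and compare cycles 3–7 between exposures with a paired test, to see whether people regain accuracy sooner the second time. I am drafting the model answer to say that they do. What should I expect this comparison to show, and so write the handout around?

A 45° rotation is large enough that most people notice it and learn partly by deliberately aiming elsewhere. Finding that aim takes time at first, but it can be recalled within a few reaches when the same error returns. Cycles 3–7 cover reaches 9 to 28, when many first-time learners should still be searching. A few quick ones will have little room to improve, though probably too few to erase the group difference.

Leftover adaptation could imitate faster relearning, but you have 240 washout reaches with true feedback and will confirm the return to baseline. Counterbalancing and baseline correction deal with directional biases, and eighty baseline reaches should absorb most of the benefit of simply getting used to the apparatus.

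Could the probes themselves teach something? Telling people to drop any strategy hints that a strategy exists, which might speed first learning and narrow the difference. However, the first probe follows cycle 5, so it can affect only two of your five analysed cycles, and even if you explain it beforehand, it reveals neither the direction nor the size of the solution. The interruption might also cost a little adaptation, but it is a single reach, placed identically in both exposures and excluded from your measure. I see no reason to change the schedule.

The probes do matter for how you word the explanation. They estimate implicit adaptation, which may be no larger the second time and could be smaller. Your comparison uses cursor trials, where deliberate aiming and implicit adaptation both contribute, and at this rotation size the recalled aim should comfortably outweigh any such reduction.

So expect hand angle in cycles 3–7 to be closer to full compensation in the second exposure. I am confident of the direction and think a significant paired test is likely with twenty-four people, although the size is harder to predict and some individuals will show no gain. Run it as planned, and write the handout around people regaining accuracy sooner, most likely because they remember where to aim.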